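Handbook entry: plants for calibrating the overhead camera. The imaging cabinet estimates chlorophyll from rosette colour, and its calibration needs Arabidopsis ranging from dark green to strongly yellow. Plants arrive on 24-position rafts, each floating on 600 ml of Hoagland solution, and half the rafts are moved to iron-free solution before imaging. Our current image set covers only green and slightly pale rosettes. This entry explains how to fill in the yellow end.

1. Replace full rafts with one plant per 400 ml. Yellowing appears to depend partly on manganese and zinc entering through the iron-uptake system that starvation induces. A full raft leaves each plant only 25 ml, so it accumulates less and stays greener.
2. Leave out iron alone. Keep manganese and zinc at full strength, because diluting both relieves chlorosis.
3. Add vessels when you need more images, since adding plants shrinks everyone's share.
4. Check a few densities against extracted chlorophyll first, because the evidence is narrow and the effect's size may differ here.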